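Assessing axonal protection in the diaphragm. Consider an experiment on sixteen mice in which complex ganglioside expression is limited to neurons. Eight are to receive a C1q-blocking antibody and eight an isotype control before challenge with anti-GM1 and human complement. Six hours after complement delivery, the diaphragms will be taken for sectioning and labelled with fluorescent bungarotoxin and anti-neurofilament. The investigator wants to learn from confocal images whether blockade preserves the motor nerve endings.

The conventional analysis measures neurofilament signal over each endplate, but here it can miss protection entirely. Injured terminals in this model often contain neurofilament that has fragmented and still stains.

The appropriate outcome is terminal shape. Define normal in advance as distinct, continuous branches, and abnormal as fragmented or absent staining. Select endplates by bungarotoxin alone, with 100 or more per mouse a reasonable target. Classify them blind to treatment, giving fragments no credit for brightness. Compare the percentage normal between groups, using one value per mouse. Confirm similar antibody exposure, and consider complement deposition and breathing alongside the scores.

Why does the software fail? The probable explanation is that fragments retain enough signal to register as intact. This is not proven, and there may be a real loss obscured by staining variability, threshold choice or small groups. Why neurofilament disappears more often in wild-type mice given anti-GQ1b/GD3 is also unsettled, with weaker complement attack in the anti-GM1 model an untested possibility. Neither question alters the choice of method. Shape scoring detects the protection and should be the primary outcome.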